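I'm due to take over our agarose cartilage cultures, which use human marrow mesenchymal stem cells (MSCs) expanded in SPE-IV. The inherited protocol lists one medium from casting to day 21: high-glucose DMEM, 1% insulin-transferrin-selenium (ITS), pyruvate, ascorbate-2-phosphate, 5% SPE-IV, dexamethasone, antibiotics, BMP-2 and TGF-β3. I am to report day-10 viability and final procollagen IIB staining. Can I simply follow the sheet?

Survival of these cells depends on the medium and the culture format together. Plain serum-free ITS chondrogenic medium differentiates them in pellets but fails to sustain them in agarose, even though chondrocytes seem to cope. I would therefore worry if this sheet were an unaltered pellet recipe.

It already lists 5% SPE-IV, however, from casting to harvest. That is exactly the addition that keeps viability good at day 10 while permitting differentiation. I have nothing to correct, and I'll run the protocol as written.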